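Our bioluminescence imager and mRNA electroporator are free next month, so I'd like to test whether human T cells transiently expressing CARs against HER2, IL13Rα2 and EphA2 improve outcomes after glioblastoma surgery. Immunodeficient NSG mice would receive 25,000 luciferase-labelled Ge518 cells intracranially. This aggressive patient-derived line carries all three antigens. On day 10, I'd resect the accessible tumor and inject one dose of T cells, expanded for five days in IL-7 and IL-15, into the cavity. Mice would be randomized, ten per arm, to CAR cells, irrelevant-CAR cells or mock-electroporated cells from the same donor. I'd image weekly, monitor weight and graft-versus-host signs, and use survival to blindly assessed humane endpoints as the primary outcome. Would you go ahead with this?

Electroporated mRNA decays and is diluted as T cells divide, so we can expect only several days of useful CAR expression against a tumor that keeps growing. That would matter greatly if the cells had to find and penetrate a large mass. Here they are placed beside the residual disease when its burden is lowest. Killing ninety percent of it would buy a little over three tumor doublings, so even brief activity could lengthen survival. Eventual regrowth would be a fair result for a single dose.

IL-7 and IL-15 favour T cells that persist, and their native receptors remain after the CARs fade. They could therefore attack the mismatched tumor or the mouse itself. But all arms share the donor, expansion and electroporation, and the irrelevant CAR covers nonspecific effects of receptor expression, so this should not masquerade as targeting. Graft-versus-host disease usually takes weeks to develop, and we are already watching for it.

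Surgery also alters blood supply and luciferin delivery, so early light output may misrepresent the surviving tumor. That would be troublesome if imaging decided the result, but every arm has the same operation and our primary outcome is blindly assessed survival. Immune rejection of luciferase by the host is no real concern, because NSG mice lack functional T, B and NK cells.

Uneven resection will add scatter. Still, a twofold difference in residual cells shifts survival by only about one doubling time, and randomization keeps that from systematically favouring an arm. Removing only the accessible part of an aggressive tumor is also unlikely to cure the controls. With ten per arm and most animals reaching an endpoint, we can reliably detect roughly a three- to fourfold difference in hazard, which suits a first search for a substantial benefit.

Yes, I would go ahead as planned. Whether one dose is enough remains open, but I am reasonably confident that this design will give us an interpretable answer.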